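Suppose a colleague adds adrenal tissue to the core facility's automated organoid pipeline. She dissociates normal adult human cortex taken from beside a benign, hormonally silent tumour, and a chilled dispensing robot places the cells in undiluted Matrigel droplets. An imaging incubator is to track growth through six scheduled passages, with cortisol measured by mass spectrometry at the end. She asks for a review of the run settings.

The setting that matters most is the Matrigel step, and it should be removed. A robot embeds these cells just as a hand pipette does. Once embedded, primary adult human adrenocortical cells grow adherently, and most are lost at passaging. Growth seen by the camera before the first split would therefore be a poor guide to how much material reaches the mass spectrometer.

The same cells kept in suspension form organoids that can be passaged and that secrete cortisol. She should use low-adhesion plates, prepared by leaving 1.6% Pluronic F-127 in PBS in the wells for 2 hours at room temperature and rinsing twice with PBS. Medium changes, every 3 days, must be set to leave the floating organoids in the well.

The six-passage schedule also needs shortening, because rapid expansion lasts only until about passage three. Cell counts at each transfer are worth trying as the guide to split timing.

She should reprogram the robot to dispense 30,000 cells per well in medium alone into coated 24-well plates, and move the cortisol measurement forward to passage three.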